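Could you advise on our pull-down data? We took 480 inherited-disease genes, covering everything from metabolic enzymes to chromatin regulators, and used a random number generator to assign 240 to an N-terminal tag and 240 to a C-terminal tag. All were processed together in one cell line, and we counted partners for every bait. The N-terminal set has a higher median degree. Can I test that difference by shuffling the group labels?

Partner counts arise from both a protein's biology and the assay used to capture it. Subunits of large complexes tend to bring down many partners, while many metabolic enzymes bring down few. When genes enter a group because they cause disease, that group inherits a particular mix of functions and their connectivity. Attributing its degree to disease then requires non-disease controls with the same functional composition.

Your groups, however, were formed by a random number generator from one list. Function had no influence on which tag a gene received, and any chance imbalance is already represented in the shuffled distribution. Go ahead with your test.

Calculate the observed difference in median degree, keeping baits with zero partners. Shuffle the tag labels 10,000 times, preserving 240 genes per group, and recalculate the difference each time. If b shuffles give an absolute difference at least as large as yours, report p = (b + 1)/10,001, together with both medians and interquartile ranges. A convincing difference indicates that tag position affects partner recovery among these genes.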